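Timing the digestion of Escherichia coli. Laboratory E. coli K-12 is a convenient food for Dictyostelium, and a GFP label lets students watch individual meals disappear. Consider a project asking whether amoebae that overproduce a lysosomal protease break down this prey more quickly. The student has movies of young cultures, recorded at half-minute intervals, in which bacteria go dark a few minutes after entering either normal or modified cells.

Such movies cannot rule out an improvement, because the normal cells leave so little time to save. Slow the reference before comparing again. With Klebsiella as prey, growing amoebae to 2–5 × 10⁶/mL can lengthen destruction roughly three- to sixfold, although the same must be checked for E. coli. Test normal cells across that range, and select the lowest density at which median fluorescence survival reaches 15–20 minutes with movement and ingestion intact. If one qualifies, grow both lines to it and repeat the measurement. Any advantage found may not hold in sparse cultures.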